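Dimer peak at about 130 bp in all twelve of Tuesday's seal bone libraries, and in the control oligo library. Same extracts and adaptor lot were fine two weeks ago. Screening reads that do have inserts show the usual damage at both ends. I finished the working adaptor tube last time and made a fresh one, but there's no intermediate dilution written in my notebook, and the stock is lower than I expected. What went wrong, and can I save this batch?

You most likely skipped the intermediate dilution, making the new working adaptor far too concentrated. That explains both the depleted stock and the dimer in your control. The batch is probably salvageable, since the inserts show normal damage.

Compare the missing stock volume with what the recipe requires, then measure the suspect tube against a correct dilution with a Qubit ssDNA assay. If they match, consider faulty annealing, if you repeated that step, or another deteriorating reagent. Run the control oligo and a blank with each dilution: heavy dimer with both points to the stock or a shared reagent.

To rescue the indexed libraries, pool half of each and size-select on polyacrylamide or a 3% Pippin cassette, collecting from about 155 to 300 bp to keep inserts of 25 bases upwards. Beads separate these sizes poorly. If the PCR reached plateau, first do one cycle with fresh reagents, because heteroduplexes carry dimer into the library fraction. Reamplify for four to six cycles only if needed, then check the trace and sequence shallowly.

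Remake libraries from extract only where projected complexity falls well below the earlier batch. If dimers are only 10 to 20% of reads, extra sequencing may be cheaper than cleanup. Replace the suspect tube with single-use aliquots, and write both dilution steps into the protocol.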